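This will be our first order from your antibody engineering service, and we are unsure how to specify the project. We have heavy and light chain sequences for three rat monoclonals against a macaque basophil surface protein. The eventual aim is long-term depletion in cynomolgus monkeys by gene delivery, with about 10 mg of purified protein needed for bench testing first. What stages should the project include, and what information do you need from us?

We suggest four stages, with your approval between each. First, review the sequences and express all three as chimeras with cynomolgus IgG1, half-life-extending LS substitutions and matching light chain constant regions. Second, rank them for binding, killing with macaque effector cells, and basophil activation, since a clone that triggers degranulation could cause anaphylaxis. Among equals, prefer the closest to its rat germline. Third, produce 10 mg of the lead, typically specified at over 95% monomer and under 1 EU/mg endotoxin. Finally, test expression from the delivery cassette, which for AAV must fit within about 4.7 kb. Include miR-142 target sites to limit expression in antigen-presenting cells.

Keep grafting onto macaque frameworks as a fallback, since it risks affinity and simple chimeras can sustain depletion for months from intramuscular AAV9. That is less certain for rat antibodies in cynomolgus, so pilot the chimera, and graft if anti-drug antibodies rise while drug levels collapse and basophils return.

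Please send the sequences with chain pairings and rat isotypes, the target's identity and cynomolgus sequence, any binding or functional data, and what you know about its expression on other cells, especially mast cells. We also need your vector, route, intended duration, planned assays, preferred buffer, budget, deadline and any ownership restrictions. Tell us whether you can supply antigen, parental antibodies and fresh macaque blood.

If the bench work is only to choose a clone, order 1 to 2 mg of each chimera first and save the 10 mg for the final molecule. Add an Fc-silent version as a killing control, and consider Fc enhancement only if depletion is weak.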